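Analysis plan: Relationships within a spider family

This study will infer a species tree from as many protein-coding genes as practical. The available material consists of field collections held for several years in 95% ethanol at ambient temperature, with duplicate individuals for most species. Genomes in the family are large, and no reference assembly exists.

We will attempt transcriptomes first, because such specimens can retain RNA fragments that assemble well. Recollection costs seasons, capture limits the loci, and shotgun reads are mostly noncoding. Keeping separate vouchers, we will grind blotted whole spiders over liquid nitrogen, extract with 900 µl TRIzol and 8 µl glycogen, and sequence amplified cDNA from the best extracts. We provisionally expect assemblies approaching 90% BUSCO recovery, possibly including fragments, and thousands of shared single-copy genes. Because failure rates are unknown, a pilot will include the oldest material. Only repeated failures will prompt DNA sequencing or recollection.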